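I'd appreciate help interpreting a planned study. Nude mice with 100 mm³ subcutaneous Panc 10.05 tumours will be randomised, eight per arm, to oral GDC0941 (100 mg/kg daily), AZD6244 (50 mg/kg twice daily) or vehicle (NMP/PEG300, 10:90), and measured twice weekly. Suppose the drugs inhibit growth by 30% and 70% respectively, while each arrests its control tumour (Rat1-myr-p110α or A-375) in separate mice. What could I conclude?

You could conclude that, at these active doses, Panc 10.05 xenografts are more sensitive to MEK inhibition by AZD6244 than to PI3K inhibition by GDC0941, provided the direct comparison between the two arms holds up statistically. That supports a greater reliance on MEK–ERK signalling for growth in this model.

The control tumours are what make the weaker response interpretable. Rat1-myr-p110α is driven by PI3K and A-375 by mutant BRAF, so their arrest shows that each compound, formulation and schedule can stop a tumour that depends on the targeted pathway.

Because those controls grow in separate mice, one might ask whether the Panc 10.05 animals simply absorb less GDC0941. That would require the tumour to alter gut function or drug handling substantially. These are small deposits under the skin, with no involvement of the pancreas, bile duct or bowel, so their pancreatic origin gives no reason to expect malabsorption. The strong response to oral AZD6244 in mice bearing the same tumour also argues against a general absorption problem. The 30% figure is best read as a modest response to an effective regimen.

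Neither drug arrested Panc 10.05 as it did its control. With 70% inhibition the tumours are still growing, and 30% suggests a smaller contribution from PI3K, although with eight mice per arm that estimate will be fairly imprecise. Report both effects with confidence intervals, describing substantial sensitivity to MEK inhibition and limited sensitivity to PI3K inhibition alone.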